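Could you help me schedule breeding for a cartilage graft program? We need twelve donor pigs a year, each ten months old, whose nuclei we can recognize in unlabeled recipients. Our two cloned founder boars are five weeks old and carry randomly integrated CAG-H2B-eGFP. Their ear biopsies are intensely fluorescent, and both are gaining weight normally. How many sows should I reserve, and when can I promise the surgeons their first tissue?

Hold off on reserving sows, because these boars may not reach breeding age. Pigs with this construct can thrive early, then develop severe neurodegeneration at three to five months, and offspring can be affected too. Excess histone fusion is the likely, though unproven, cause.

1. Arrange veterinary checks for hind limb lameness, tremor and ataxia now, with humane endpoints. Examine brain, spinal cord and muscle if either boar is affected.
2. Start replacement founders. Use Cas9 to insert promoterless IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving actin's coding sequence, stop codon and polyadenylation signal.
3. Clone from heterozygous colonies with both junctions verified. Nuclei will be about half as bright, which is plenty, but confirm labeling in frozen cartilage.
4. Watch founders and their first offspring well beyond five months before scaling up.

Wild-type matings give about half carriers, so twelve donors require about 24 weaned piglets. At eight per litter, that means three litters annually, plus a spare. Allowing for cloning, puberty, gestation and growth, promise tissue in roughly two and a half to three years.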